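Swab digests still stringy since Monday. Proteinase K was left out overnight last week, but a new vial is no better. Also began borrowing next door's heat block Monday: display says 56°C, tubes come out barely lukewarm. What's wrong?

The borrowed heat block is almost certainly not getting your samples to 56°C. Tubes at that temperature feel distinctly hot, and lukewarm digestion is much slower. The old proteinase K is probably fine, as it generally tolerates a night on the bench.

Put a thermometer in one of your usual tubes containing your usual volume of water, and read it after ten minutes in the block. Check the metal temperature too.

- If the metal is at 56°C but the water is cool, contact is poor. Use an insert that fits your tubes snugly and surrounds the liquid.
- If both are cool, check that the insert is seated, heating has started and the display shows the actual temperature rather than the setpoint. If so, the block needs calibration or repair, and next door should know.

Meanwhile, use a water bath verified at 56°C for your normal digestion time, vortexing every 10 to 15 minutes. Running one spare swab there and one in the block will confirm the cause.

Any digests you've kept, provided you haven't added ethanol, can probably be rescued for DNA with another dose of proteinase K and 30 to 60 minutes at the right temperature. If a few remain stringy, add more lysis buffer and scale up the later reagents to match. Recheck yields from anything extracted since Monday before trusting negative results.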